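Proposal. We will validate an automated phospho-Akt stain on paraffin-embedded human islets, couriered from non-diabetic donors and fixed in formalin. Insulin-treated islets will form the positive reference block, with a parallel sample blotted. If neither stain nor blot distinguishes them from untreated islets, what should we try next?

Review. This reference assumes that handled cells remain responsive, yet preparation itself can change them. One engineered human line blisters merely from pipetting, probably through an incidental mutation, and then resists electrical recording. Isolation and transport might similarly leave these islets underperforming, and a sound stain would be rejected.

Even without diabetes, shipped islets can resist insulin and IGF-1, partly through chronic mTOR/S6K1 feedback below the receptor, for which handling is a possible cause. Experience differs among labs, so verify it before changing detection reagents. Give 100 ng/mL IGF-1 with the mTOR-damping sensitizer MSDC-0160 for 90 minutes, trying 10, 20 and 50 µM alongside vehicle and single agents. Make the reference block from the combination only if blotting confirms higher Thr308 and Ser473 phosphorylation.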